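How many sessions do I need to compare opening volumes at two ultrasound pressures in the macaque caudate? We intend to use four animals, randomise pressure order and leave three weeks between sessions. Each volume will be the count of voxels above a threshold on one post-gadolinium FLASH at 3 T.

Best answer. Your power calculation depends on a count that accepts anything bright. When an unwanted source passes the same threshold as the wanted one, the error is systematic, and replication only makes the wrong number more precise.

FLASH shows gadolinium in vessels along with gadolinium in tissue. Volumes can therefore be inflated, and an ineffective pressure may seem to produce a small opening. MPRAGE risks the reverse, losing faint patches in its tissue contrast.

Settle the measurement first. Pilot T1-SPACE (3D variable-flip-angle turbo spin echo, TR 700 ms, TE about 6.4 ms), which darkens flowing blood while preserving stationary enhancement. The preference over FLASH rests on that mechanism, and findings differ among groups, so acquire both early on, swapping their order. Check that large vessels go dark and the mirrored caudate lacks foci. Then fix the sonication-to-injection and injection-to-scan intervals, and calculate session numbers from the variability of the SPACE volumes.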